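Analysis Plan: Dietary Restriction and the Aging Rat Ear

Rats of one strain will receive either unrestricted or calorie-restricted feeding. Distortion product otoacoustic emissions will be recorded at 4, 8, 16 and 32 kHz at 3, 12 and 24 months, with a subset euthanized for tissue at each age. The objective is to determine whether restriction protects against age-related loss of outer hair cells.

The primary outcome will be histological survival at each cochlear place. Emissions will be analyzed separately, because equally stable amplitudes could hide very different cell populations. In aged mice, emissions can remain almost unchanged with half or more of the local outer hair cells missing. Whether rats behave similarly is uncertain, and our paired measurements will check this.

Recorded ears from every age will be whole-mounted and labeled with phalloidin and anti-myosin VI. Fields at measured distances from the apex will span the cochlea and include all four frequency places. Apical and middle fields are mandatory because loss may start there. Inner and outer cells will be counted separately over 100 micrometers, with additional fields for patchy loss.

Percent survival will equal 100 × older density / mean three-month density at that place. Diets will be compared by place, with the animal as the experimental unit.

Disagreement with amplitude change will prompt review of mapping and adjacent fields, but normal emissions will never justify excluding a count. Ears lacking histology will support no survival conclusion.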